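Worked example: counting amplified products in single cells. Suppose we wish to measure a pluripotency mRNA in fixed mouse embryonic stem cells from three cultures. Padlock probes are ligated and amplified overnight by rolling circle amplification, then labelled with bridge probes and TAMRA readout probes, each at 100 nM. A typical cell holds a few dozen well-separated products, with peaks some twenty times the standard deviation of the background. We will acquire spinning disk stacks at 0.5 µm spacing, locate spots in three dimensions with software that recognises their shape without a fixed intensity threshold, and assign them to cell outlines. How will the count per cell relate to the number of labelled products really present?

Picture one product: a ball of DNA carrying hundreds of probe binding sites. Fixation holds it within the cell, while the bridge and readout probes make it bright without creating new products. At 100 nM, those probes could also stick to fixed protein or the coverslip, helped by the somewhat hydrophobic TAMRA. After ordinary washing, however, we expect mostly haze or faint single molecules, and our measured contrast shows that background is modest.

Could software without a fixed threshold count noise? It would need several false spots per cell to matter against a few dozen real ones. Random fluctuations across a cell's volume reach roughly four or five standard deviations and rarely have the right shape through adjacent planes. Our products stand at twenty, so they are easily distinguished.

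Could we miss or merge products? Each image extends roughly a micrometre axially, so 0.5 µm steps will catch it, and three-dimensional localisation counts it once. The spots are well separated, so merging should be rare.

We therefore expect the count per cell to match the number of labelled products closely, essentially one for one. That number will be lower than the mRNA copy number, because not every transcript yields a product.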